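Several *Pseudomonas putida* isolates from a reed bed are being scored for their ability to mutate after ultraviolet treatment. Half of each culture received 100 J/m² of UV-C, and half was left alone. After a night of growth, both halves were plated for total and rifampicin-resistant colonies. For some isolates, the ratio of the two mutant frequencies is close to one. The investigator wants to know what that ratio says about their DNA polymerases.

Repeat the measurement at low doses before interpreting that ratio. The reason follows from how a mutant reaches the plate.

Start with N cells. Let S(D) be the fraction surviving dose D, and m(D) the chance that a survivor acquires resistance. Then:

Expected new mutants = N × S(D) × m(D).

Raising D may increase m, but it can reduce S by orders of magnitude. Once the product falls well below one, most cultures contain no induced mutant. Regrowth restores cell numbers without restoring lost mutants, so the median stays near background however often the experiment is repeated. A tolerant control escapes because its S is larger.

A flat result can thus reflect either small m or small S, and cannot show that Pol V is absent. Even multiple Pol V operons do not ensure a large S. The procedure follows from separating these terms.

1. To keep S high somewhere, distribute independent mid-exponential cultures over 0, 2, 5, 10, 20 and 100 J/m². To keep D comparable, standardise medium, density and depth.
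2. Because growth erases the evidence of S, measure it in each suspension right after exposure.
3. To let resistance be expressed without light-driven repair, incubate overnight in darkness. Then obtain f = resistant cells / viable cells.
4. Because chance early mutants skew averages, use I(D) = median f(D) / median f(0), with rank tests corrected for multiplicity.
5. If I peaks at the lowest exposure, or S is still poor there, extend downward. If S never falls, examine the lamp and shielding.
6. Because m can exceed zero without Pol V, expose controls with and without it at every dose. Naming the responsible enzyme requires genetics, ideally deletion and complementation.

Report D, S and I together, treating negatives from high doses alone as inconclusive. This model is plausible but unproven, and the supporting evidence covers few strains. Plotting I and S against D shows whether a given isolate fits it.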